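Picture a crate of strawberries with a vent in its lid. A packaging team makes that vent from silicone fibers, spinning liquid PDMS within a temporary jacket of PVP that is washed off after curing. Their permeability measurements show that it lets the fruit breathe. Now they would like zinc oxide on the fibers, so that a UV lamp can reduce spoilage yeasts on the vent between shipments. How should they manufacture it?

The usual answer is to stir the oxide into the jacket solution, and that can seal the vent. You would see lovely fibers after spinning, because the jacket holds their shape whatever is happening inside. After curing and washing, you could be holding a continuous film with just a percent or so of oxide. Perhaps the particles hinder crosslinking, but the cause is unproven.

So remember the order: cure, wash, then attach. Spin without particles onto mesh at 100 °C, hold that temperature for 24 hours, and give three ethanol rinses. Next, immerse the supported fibers in ZnO in isopropanol at 0.1–0.35 mg/mL, offering 4–14% of their mass. A 30 mg vent at 10% needs 3 mg, which is 15 mL at 0.2 mg/mL. Shine 365 nm light at 5 mW/cm² for two hours, rinse and dry.

Now measure airflow against several plain vents, since dead microbes cannot tell you whether pores are open. Then find out whether it works on yeast, using an illuminated, oxide-free vent as your control.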